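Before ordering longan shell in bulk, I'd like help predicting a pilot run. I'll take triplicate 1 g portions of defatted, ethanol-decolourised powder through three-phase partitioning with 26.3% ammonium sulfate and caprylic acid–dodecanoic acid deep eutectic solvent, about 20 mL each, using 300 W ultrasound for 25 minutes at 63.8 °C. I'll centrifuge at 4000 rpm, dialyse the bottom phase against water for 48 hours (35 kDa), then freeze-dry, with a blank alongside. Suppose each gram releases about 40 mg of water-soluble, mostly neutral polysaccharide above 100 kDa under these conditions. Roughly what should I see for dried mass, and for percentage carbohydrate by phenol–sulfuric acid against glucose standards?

Let's follow the 40 mg through the process. The fatty-acid solvent is hydrophobic and forms the top phase, while neutral, water-soluble polysaccharide should mostly stay in the salty bottom phase. At over 100 kDa, it should remain inside a 35 kDa membrane. We'll lose some at the interface and in transfers, so a rough recovery of 80–95% gives us 32–38 mg.

Now we ask what else could reach the balance. Large proteins and nucleic acids would also be retained by dialysis, and we'd need about 10 mg of them to make up a fifth of the product. But shell is largely lignified wall material, with modest protein and little nucleic acid. Heat, salt and the organic phase also drive protein into the middle layer, which we leave behind. A few milligrams of protein and bound phenolics are plausible, but heavy contamination is unlikely.

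We also start with roughly 5 g of ammonium sulfate, so even 0.2% remaining would add 10 mg. With several changes of ample water over 48 hours, we should get well below that, and the blank will show whether we have.

Finally, phenol–sulfuric acid gives different colour yields for different sugars. Arabinose, xylose or galactose could move our glucose-equivalent figure by roughly ten or twenty percent, but a mostly neutral polymer will still read as predominantly carbohydrate.

So we should expect roughly 35–40 mg of dried material per gram, a yield of about 3.5–4%, with a nearly empty blank. Carbohydrate should be roughly 80–90% as glucose equivalents, with some latitude for sugar composition and residual moisture. That is a reasonable basis for sizing the order once the pilot confirms it on the same shell stock.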